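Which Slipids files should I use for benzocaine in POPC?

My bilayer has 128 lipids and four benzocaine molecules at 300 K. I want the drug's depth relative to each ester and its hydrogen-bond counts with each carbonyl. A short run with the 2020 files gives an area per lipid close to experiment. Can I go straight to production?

Your depths could be measured against misplaced esters. Despite its good area, the 2020 version flattens their offset and worsens sn-1 order, so start with the original.

Run both without benzocaine. Check that the sn-1 ester sits nearer the midplane than sn-2, beyond block-averaged error. Compare each chain's per-hydrogen S = ⟨3cos²θ − 1⟩/2 with NMR, where θ is the C–H angle to the normal. Paired hydrogens at sn-1 C2 and C3 should agree within 0.02.

Effects on solutes remain untested, so confirm any carbonyl preference with both versions.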